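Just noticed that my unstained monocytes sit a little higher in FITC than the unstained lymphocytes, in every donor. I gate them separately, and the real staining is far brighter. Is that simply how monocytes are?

Yes, that's normal. Monocytes are larger than lymphocytes and contain more flavins and other naturally fluorescent molecules, which the 488 nm laser excites and which emit right in the FITC channel.

Since you gate them separately and your staining is far brighter, there's nothing to fix. Just judge each population against its own unstained or FMO control, and subtract each one's own background if you compare brightness between them.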